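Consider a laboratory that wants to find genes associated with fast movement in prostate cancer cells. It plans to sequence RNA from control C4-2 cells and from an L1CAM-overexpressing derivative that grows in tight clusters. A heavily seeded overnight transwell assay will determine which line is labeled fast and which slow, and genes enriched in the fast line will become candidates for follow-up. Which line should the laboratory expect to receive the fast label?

Add a sparse, short assay before labeling either line. In the planned dense overnight assay, the controls will look faster. With fewer cells and less time, the L1CAM line will come out ahead. The same sequencing data could thus yield opposite candidate lists, depending only on the transwell protocol. The clustered cells probably restrain each other on a crowded membrane.

To make the comparison, use 24-well inserts with 8 µm pores. Seed one set with 2 × 10⁵ cells for 16 hours. Seed a parallel set with 2 × 10⁴ cells, and stop it at an early time at which a pilot shows countable migration in both lines. Include controls in each set and calculate the two L1CAM-to-control ratios separately.

The sparse result does not automatically supply the correct label, because quick attachment can also raise an early count. When the ratios point in opposite directions, report both and describe the gene list as associated with L1CAM overexpression. Assign fast and slow labels only after an independent measurement, such as single-cell tracking.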